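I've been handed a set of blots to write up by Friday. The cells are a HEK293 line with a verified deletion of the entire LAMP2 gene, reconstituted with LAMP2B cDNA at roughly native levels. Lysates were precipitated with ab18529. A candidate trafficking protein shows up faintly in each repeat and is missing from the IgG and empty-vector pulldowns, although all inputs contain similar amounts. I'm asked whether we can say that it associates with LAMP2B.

A hasty write-up would go wrong by calling this direct binding, since a third protein could bridge the two in a lysate. I'll describe an association.

Do I have any reason to doubt which isoform is responsible? That doubt arises when cells contain LAMP2A, because ab18529 can precipitate it too, along with associates such as CD63 and Alix. Here the whole gene is gone, and a LAMP2B cDNA has no exon 9A to splice in. These cells cannot make LAMP2A, so an extra isoform blot or another knockout would tell me nothing.

I can therefore read the controls in the ordinary way. The IgG lane argues against general sticking to beads or immunoglobulin. The empty-vector lane shows that recovery requires LAMP2B, and the matched inputs rule out a simple difference in candidate abundance. The band is faint, but it recurs.

I'll assemble the figure with inputs and both controls, and write that the candidate co-precipitates with LAMP2B in reconstituted LAMP2-null HEK293 cells. The draft can go out on Friday.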